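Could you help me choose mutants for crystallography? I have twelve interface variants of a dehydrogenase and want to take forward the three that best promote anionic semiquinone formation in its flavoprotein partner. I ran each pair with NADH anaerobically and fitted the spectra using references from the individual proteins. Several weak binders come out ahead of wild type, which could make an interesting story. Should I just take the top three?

Your scores reflect both how much radical forms and how strongly it absorbs. Binding can weaken absorbance while boosting yield, so free-protein references may penalize your best variants. Evidence comes from just one pair, so test yours before choosing.

Mix preformed semiquinone anaerobically with each variant, adding no reductant, and compare against the dilution-corrected sum of their separate spectra. Verify radical survival by electron paramagnetic resonance (EPR). Then freeze matched reaction endpoints with and without each variant, calibrate nonsaturating EPR double integrals against spin standards, and rank by radicals gained per flavoprotein.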